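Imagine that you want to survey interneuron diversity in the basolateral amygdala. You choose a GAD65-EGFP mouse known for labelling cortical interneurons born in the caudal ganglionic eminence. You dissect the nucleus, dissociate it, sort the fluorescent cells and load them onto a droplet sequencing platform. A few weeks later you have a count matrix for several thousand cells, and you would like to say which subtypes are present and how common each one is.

Before you name any subtype, ask which of these cells are inhibitory at all. Separate those expressing Slc17a7 from those expressing Gad1, Gad2 and Slc32a1, and set ambiguous cells aside. Be ready for something like a third to be glutamatergic, give or take the effects of dissociation and gating.

You will want to blame the sorter. But in this part of the brain, the transgene appears to be active in principal neurons too. Sort again as carefully as you like, and they will come through because they are green. Leave them in your denominator, and every interneuron subtype looks rarer than it is among the labelled interneurons.

Now, nobody knows why this happens, and the fraction is only loosely established. So take sections from several mice, stain for CaMKII together with interneuron markers, and work out what share of green cells carries CaMKII. Compare that with your sequencing. Then calculate subtype proportions within the confirmed inhibitory cells, and next time collect about one and a half times as many cells as you need.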